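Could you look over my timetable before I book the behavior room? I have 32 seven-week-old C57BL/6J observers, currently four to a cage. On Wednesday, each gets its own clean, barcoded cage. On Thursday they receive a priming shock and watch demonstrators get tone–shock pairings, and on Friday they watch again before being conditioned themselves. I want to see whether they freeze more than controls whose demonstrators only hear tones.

Change Wednesday's move so that each foursome goes into one clean cage, and identify individuals by tail marks. Although time alone can make mice more socially motivated, isolating this strain from the day before observation weakens its subsequent fear conditioning, which could obscure your effect.

Reunite the same four on Thursday night. On Friday, hold each mouse alone for only about 15 minutes between watching and testing. Do likewise for controls.

Support for this is still narrow. You can check it by adding isolated observers and isolated controls and testing the housing-by-observation interaction.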